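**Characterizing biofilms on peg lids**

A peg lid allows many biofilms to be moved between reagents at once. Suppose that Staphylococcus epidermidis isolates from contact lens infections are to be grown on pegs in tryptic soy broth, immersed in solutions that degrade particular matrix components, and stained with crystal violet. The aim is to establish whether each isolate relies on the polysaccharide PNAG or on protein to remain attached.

Immerse pegs for 30 minutes at 30°C in 20 µg/ml dispersin B, which cleaves PNAG. Reproducible loss relative to buffer demonstrates PNAG dependence. If proteinase K strips parallel pegs too, both components matter.

The traditional reagent, periodate, leaves some clinical isolates' PNAG-dependent biofilms intact in microtiter wells, despite a successful positive control. A mixed matrix can therefore pass for a purely protein one. Because not every laboratory encounters this, run periodate and dispersin B side by side on your own pegs. Retain periodate for strains that respond to both, and otherwise use the enzyme.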